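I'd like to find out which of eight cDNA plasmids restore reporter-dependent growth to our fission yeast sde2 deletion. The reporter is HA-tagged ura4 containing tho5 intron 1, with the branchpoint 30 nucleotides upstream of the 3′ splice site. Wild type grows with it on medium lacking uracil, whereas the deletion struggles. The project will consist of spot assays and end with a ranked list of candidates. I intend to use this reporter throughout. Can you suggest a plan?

The usual approach is to keep the reporter that already separates the strains, and its flaw appears when a weak one is carried from plates to immunoblots. Even wild type can then give so little product that the defect is hard to see, and an intermediate reporter serves better. Every measurement in your project is growth, for which the 30-nucleotide construct is the right choice. With an intermediate one, the deletion would already grow and leave you little rescue to score.

1. Introduce each cDNA plasmid into the deletion carrying your reporter, using compatible markers other than ura4. Make three reference strains with the same reporter: wild type with empty vector, the deletion with empty vector and the deletion with an sde2 plasmid.

2. Pick three independent transformants of each. Grow them to log phase with uracil, maintaining selection for both plasmids and using conditions that express the cDNAs.

3. Wash away the uracil and bring all cultures to the same density. Prepare fivefold serial dilutions.

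4. Spot equal volumes on plates with and without uracil, still selecting for both plasmids. Put the references on every plate so that each candidate has neighbors grown on the same medium.

5. Incubate at 30°C and photograph the plates lacking uracil after three days. Record the last dilution showing growth for each transformant.

6. Compare that endpoint with the plate containing uracil, which accounts for differences in cell number and general vigor. Score rescue as the number of dilution steps gained over the deletion with empty vector.

7. Spot the same set on plates with uracil and 0.1% 5-fluoroorotic acid for five days. The direction is reversed here, so restored reporter activity reduces growth.

Rank the eight cDNAs by how consistently and how closely they bring growth back to that of the sde2-complemented reference, and use your present reporter from start to finish.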